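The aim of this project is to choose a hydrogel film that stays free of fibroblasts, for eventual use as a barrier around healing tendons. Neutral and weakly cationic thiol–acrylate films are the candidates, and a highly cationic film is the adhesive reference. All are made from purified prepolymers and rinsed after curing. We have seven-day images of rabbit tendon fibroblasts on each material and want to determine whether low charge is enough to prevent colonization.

A film will qualify only if it remains sparsely populated after prolonged cleaning. Rinsed films with little charge can appear cell-resistant, probably because of extractable residues, while a highly charged reference supports cells regardless. Such resistance could disappear in use. This possibility has not been established for tendon fibroblasts, so we will test it.

Finished films of every composition will undergo several days of dialysis in excess water, exchanged daily, and one hour in 70% ethanol. Parallel films will receive only rinsing or only ethanol. All will be washed three times in sterile PBS, conditioned in medium for one hour at 37°C and seeded in one session with plastic controls.

We will record early attachment, followed by live density and morphology on days 3 and 7. Reference-to-neutral density ratios will be compared, with a two-way ANOVA on biological replicates testing the charge-by-purification interaction. Dialysis will be lengthened until neutral counts stabilize, with swelling and stiffness monitored for hydrolysis.

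Any candidate whose density rises toward the reference after dialysis will be rejected.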